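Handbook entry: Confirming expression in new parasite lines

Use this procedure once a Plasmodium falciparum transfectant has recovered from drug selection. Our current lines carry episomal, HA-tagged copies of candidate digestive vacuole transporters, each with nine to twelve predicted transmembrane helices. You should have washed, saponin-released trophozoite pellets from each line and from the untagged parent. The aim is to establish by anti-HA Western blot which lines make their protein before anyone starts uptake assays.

Always include a room-temperature sample on the first blot. Incubating at 37°C is the customary alternative to boiling, but even this can make a very hydrophobic protein undetectable, probably through aggregation.

1. Digest each washed pellet with DNase I before adding SDS. Without heating, intact DNA leaves the lysate too viscous to load.
2. Add an equal volume of room-temperature 2× Laemmli buffer, for a final 2% SDS and 5% β-mercaptoethanol. Warm buffer would compromise the comparison.
3. **Divide the lysate before any warming. Hold one half at room temperature and the other at 37°C for about 45 minutes.** Cooling afterwards may not undo aggregation. If material allows only one condition, use room temperature.
4. Load equal amounts in adjacent lanes, with the parent treated both ways to identify background bands. Take a long exposure too, because the signal may be faint.
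5. Adopt the condition giving the clearest specific band for each protein separately. A good loading control or a strong band from another transporter does not show that yours tolerates warmth.
6. If a sample was only run warmed and gave nothing, record "expression unconfirmed" and repeat at room temperature from a fresh pellet. Only if that fails should you turn to immunofluorescence, other extraction or transfer conditions, and construct and transcript checks.
7. Interpret sizes cautiously. Membrane proteins can run about 20–25% below their predicted mass without being degraded, and mild treatment can preserve dimers. For a band at twice the expected mass, heat a separate aliquot to 80–85°C. Loss of that band while the monomer persists supports a dimer.

Evidence for failure at 37°C is limited, and its frequency is unknown. Room temperature will not necessarily win, so let the paired lanes decide. Soluble proteins generally need no such comparison.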